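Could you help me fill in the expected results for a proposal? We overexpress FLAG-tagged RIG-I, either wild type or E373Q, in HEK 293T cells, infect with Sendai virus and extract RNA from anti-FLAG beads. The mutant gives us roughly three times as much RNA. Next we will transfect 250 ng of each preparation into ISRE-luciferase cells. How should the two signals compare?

Most people would divide by three, assuming the same viral RNA is diluted with host RNA. Expect a much larger gap, with wild type clearly stimulatory and E373Q near background. Unable to hydrolyze ATP, the mutant apparently stays stuck on abundant host duplexes, especially 28S rRNA, leaving little protein to capture viral RNA.

Promise no exact fold difference. Define background with an irrelevant-protein pulldown from infected cells, titrate the wild-type RNA, and report an upper bound if the mutant is undetectable. Competition is an inference, so check viral RNA in inputs and pulldowns.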